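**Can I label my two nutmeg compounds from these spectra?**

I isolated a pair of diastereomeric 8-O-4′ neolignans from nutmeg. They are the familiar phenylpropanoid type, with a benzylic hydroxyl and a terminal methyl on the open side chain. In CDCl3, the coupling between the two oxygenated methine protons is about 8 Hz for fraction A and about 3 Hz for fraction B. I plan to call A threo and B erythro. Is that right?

**Best answer**

The usual rule assigns 7–9 Hz to threo and 3–4 Hz to erythro, but it breaks down for acyclic 8-O-4′ stilbene dimers in DMSO-d6. Those give about 6 Hz for either isomer and need a comparison of carbon shifts instead.

You have ordinary neolignans in chloroform, which is the setting the rule was established for, and your values fall cleanly into its two ranges. Go ahead and report A as threo and B as erythro, quoting the solvent and couplings. You do not need a second solvent.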